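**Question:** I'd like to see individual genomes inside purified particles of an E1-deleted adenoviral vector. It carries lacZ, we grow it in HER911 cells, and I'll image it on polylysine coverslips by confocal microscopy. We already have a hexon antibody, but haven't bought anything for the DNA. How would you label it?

**Best answer:** Your label has to go in while the genomes are being copied, so the producer cell does half the chemistry. Cells differ in which artificial building blocks they can use, and good growth tells you nothing about that.

Most people would buy ethynyl-deoxycytidine (EdC). In HER911, as in HEK293, it fails to label viral DNA usefully, probably because the activating kinases are too selective. You would expect particles with dark genomes, and might mistake them for empty capsids.

Use 5-vinyl-2′-deoxyuridine (VdU). Pilot it on HER911 coverslips at up to 50 µM, checking signal and infectious yield, then supply it from 4 hours after infection until harvest. Fix and quench the bound particles, stain hexon in far-red, and add fresh 50 µM acridine orange–6-methyl-tetrazine for 4 hours at 37°C. This probe intercalates, and ordinary tetrazine dyes won't substitute. Count the positive fraction of hexon spots, setting your threshold with identically stained unlabeled particles.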